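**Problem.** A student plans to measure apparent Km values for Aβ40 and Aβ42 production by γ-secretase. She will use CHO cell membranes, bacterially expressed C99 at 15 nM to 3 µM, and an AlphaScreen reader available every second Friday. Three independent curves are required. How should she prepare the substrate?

**Working.** Widely spaced sessions mean that anything made once must be kept, and purification does not end a protein's chemistry. The longer it waits, the less may remain in its original state. Thus secreted ACE2, a protein-trimming enzyme, probably clips off its own purification tag before harvest, and the loss masquerades as failed expression.

A single C99 batch would be four weeks old by the last session. Its particular hazard is thought to be aggregation involving the Aβ product, which lets beads pair across different molecules and overreport low concentrations. She could obtain faulty Km values, with errors of unknown size and sign.

**Answer.** She should purify C99 on each assay Friday and use it at once. Flash-freezing preserves activity at saturation, but the foot of the curve can scatter, lag or rise in steps, especially after a week at −80°C. A straight synthetic standard curve gives no assurance. She should serially dilute her lowest-substrate reactions and confirm that, for example, a fourfold dilution returns one quarter of the concentration.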